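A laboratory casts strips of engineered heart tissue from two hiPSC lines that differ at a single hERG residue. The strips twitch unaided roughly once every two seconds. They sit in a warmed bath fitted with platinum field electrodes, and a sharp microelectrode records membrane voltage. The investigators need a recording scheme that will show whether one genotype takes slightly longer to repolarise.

Write duration as APD = f(genotype, cycle length, take-off voltage). Faster hERG closure reduces late-diastolic outward current, so unstimulated beats start more depolarised, probably changing channel availability, upstroke and duration.

Field stimulation equalises cycle length, but by interrupting diastole it can equalise take-off voltage too. Any difference acting through that voltage then disappears.

Therefore, measure APD90, take-off voltage and maximum upstroke velocity first without stimulation, comparing genotypes at overlapping cycle lengths, and then with it.

Finally, capture requires a stimulus interval exceeding the refractory period. Rapid pacing thus discards long-APD strips, so use 1 Hz and slower where intrinsic beating allows.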